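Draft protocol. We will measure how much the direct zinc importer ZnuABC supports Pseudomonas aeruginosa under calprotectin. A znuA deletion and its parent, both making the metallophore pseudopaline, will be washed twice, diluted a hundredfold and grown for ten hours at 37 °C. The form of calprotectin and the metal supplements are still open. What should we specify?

Comments. Two uptake routes will face a protein that captures several metals. Restricting it to one metal leaves the rest free to affect either route, which can shift the load between them.

In Staphylococcus aureus, zinc-only calprotectin can give an adcA importer mutant a defect absent with native protein, probably because freed metals hinder its broad-spectrum metallophore. Pseudopaline might be similarly vulnerable, inflating ZnuABC's importance. That is only a suspicion here, but enough to treat each variant as its own metal environment.

1. Specify wild-type calprotectin for the measurement, spanning no inhibition to strong inhibition of the parent.
2. Fix the background metals, without surplus manganese.
3. Express each strain's growth relative to its protein-free control.
4. If protein allows, test both single-site variants at equal concentration. A defect seen only with the zinc-only form would support the suspicion, and should be reported separately.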